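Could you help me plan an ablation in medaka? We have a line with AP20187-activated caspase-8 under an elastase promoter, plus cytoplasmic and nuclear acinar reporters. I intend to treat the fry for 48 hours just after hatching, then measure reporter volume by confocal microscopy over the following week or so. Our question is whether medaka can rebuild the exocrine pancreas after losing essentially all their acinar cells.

Settle the age at treatment first. In zebrafish with ela3l-driven caspase-8, 5 µM AP20187 at 5–7 days post fertilization spares about a twentieth of the acinar tissue, while the same dose at 7–9 days leaves virtually none. The younger tissue is dividing rapidly, and its immature cells probably activate the transgene too late to be killed. A remnant like that would defeat your question. Whether waiting helps in medaka is not established, so choose your window this way.

1. Decide what counts as enough clearance. For your purpose, that means almost no intact acinar cells.
2. Split one clutch into early treatment, late treatment and vehicle controls, keeping controls for both imaging ages. If the clutch is small, repeat the same split with further clutches.
3. Start the early group just after hatching and the late group a few days afterward. Use the same concentration and 48-hour exposure for both, so that only age differs.
4. Wash out the drug and image each group two to four days later, at matching intervals. Images taken at washout would include tissue that is still being cleared.
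5. Divide each treated fish's reporter volume by the mean for controls of the same age. Count intact labeled nuclei too, because debris and clumped fluorescent protein can pass for survivors. Rely on imaging here, since elastase mRNA persists in zebrafish even after virtually complete loss.
6. Compare the remnants with your criterion. If the early group meets it, keep your original schedule. If only the late group does, run the main experiment at that age. If neither does, repeat the split with a later start alongside a higher dose or longer exposure, both of which deepen early acinar ablation in zebrafish, and take the earliest schedule that passes.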